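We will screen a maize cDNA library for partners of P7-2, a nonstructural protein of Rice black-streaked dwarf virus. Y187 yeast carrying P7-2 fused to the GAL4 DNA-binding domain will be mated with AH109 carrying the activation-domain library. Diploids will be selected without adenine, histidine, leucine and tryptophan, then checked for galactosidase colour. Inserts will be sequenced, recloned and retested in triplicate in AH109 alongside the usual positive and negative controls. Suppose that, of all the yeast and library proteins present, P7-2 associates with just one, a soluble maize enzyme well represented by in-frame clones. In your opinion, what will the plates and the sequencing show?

Let's start with what the plates respond to. Growth without leucine and tryptophan tells us that a diploid holds both plasmids. Growth without adenine and histidine, and blue colour, tell us that something is activating GAL4-responsive promoters. Binding between bait and prey does that, but we should ask what else could.

Could P7-2 activate transcription alone? It would have to be strong enough to satisfy both nutritional reporters, and we would then see growth from nearly every diploid, with unrelated inserts. Nothing given suggests that, and bait with empty prey vector would expose it directly. A few library clones might activate the reporters by themselves, but they would also score with empty bait vector and drop out at retesting. A bridging yeast protein is excluded by our supposition.

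Could the real signal be hidden? Both fusions must fold and reach the nucleus. A soluble enzyme with plentiful in-frame clones is a favourable prey, the vectors supply nuclear targeting, and Y187 and AH109 are compatible mating partners. If there were no partner at all, we would expect nearly empty plates, with a few stray colonies that fail retesting.

So we should see a modest number of colonies that grow on the quadruple dropout medium and turn blue. Sequencing should repeatedly return the same maize enzyme, possibly as overlapping fragments sharing the binding region, plus perhaps a few unrelated single hits. The recloned enzyme should give growth and colour with P7-2 in AH109, while the negative controls stay negative.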